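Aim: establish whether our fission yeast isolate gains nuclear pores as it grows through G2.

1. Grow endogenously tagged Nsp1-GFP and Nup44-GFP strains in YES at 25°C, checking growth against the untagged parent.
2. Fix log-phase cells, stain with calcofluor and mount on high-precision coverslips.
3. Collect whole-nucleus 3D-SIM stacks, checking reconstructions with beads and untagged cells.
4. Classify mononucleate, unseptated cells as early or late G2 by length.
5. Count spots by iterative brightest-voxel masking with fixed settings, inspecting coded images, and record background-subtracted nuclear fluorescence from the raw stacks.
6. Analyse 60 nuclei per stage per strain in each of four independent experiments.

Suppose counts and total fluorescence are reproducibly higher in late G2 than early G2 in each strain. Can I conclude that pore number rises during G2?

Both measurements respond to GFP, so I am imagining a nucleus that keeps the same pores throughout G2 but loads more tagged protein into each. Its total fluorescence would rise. But would it gain spots? The pore scaffold largely sets the copy numbers of Nsp1 and Nup44, leaving little room for extra loading, and inspecting coded images should expose widespread missed or double-counted spots. Nuclear growth could separate merged neighbours, but that would add no fluorescence. New pores explain both increases most simply.

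Could the choice of tag mislead? Different nucleoporins need not give identical counts, which would matter if you measured early G2 with one and late G2 with the other. Here each strain is compared with itself using fixed settings, so an offset between markers cannot create the rise.

Cross-calibrating the tags would mean building a dual-labelled strain and imaging again, probably for weeks, to refine absolute numbers that your claim does not use. Measuring brightness per pore would mean reanalysing up to 960 nuclei to test an already unlikely explanation. Neither is likely to change a direction seen with two tags and two readouts across four experiments.

I would go ahead as planned and, given those results, conclude that pore number rises during G2. Report counts separately for each marker, as probable underestimates because close pores merge.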